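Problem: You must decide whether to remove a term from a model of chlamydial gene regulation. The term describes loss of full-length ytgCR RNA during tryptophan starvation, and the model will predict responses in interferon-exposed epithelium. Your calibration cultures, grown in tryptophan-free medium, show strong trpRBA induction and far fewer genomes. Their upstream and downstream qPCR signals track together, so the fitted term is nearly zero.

Likely cause: The limitation may have been too mild. Withdrawal can induce trpRBA and persistence without the ytgCR polarity that interferon-gamma or indolmycin produces, so neither marker justifies deleting the term.

Remedy: Repeat with 120 µM indolmycin in tryptophan-free medium and, separately, titrated interferon-gamma. Include replete and vehicle controls. Verify that ytgD:ytgA declines against those controls, then refit each treatment separately using the ytgCR ratio, 2^(Ct5′ − Ct3′). Restrict your present estimate to medium-only limitation. Evidence is limited to serovar L2 and establishes no severity threshold, so check your own strain.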